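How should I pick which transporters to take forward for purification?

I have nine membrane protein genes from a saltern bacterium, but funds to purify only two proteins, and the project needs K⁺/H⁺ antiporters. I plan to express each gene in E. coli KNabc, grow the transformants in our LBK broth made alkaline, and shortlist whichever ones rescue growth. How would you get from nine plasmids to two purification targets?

Leave the KCl out of the screening broth, because your shortlist depends on the negatives failing. With the usual 87 mM, KNabc grows at pH 8.0 even with empty vector, and antiporters only improve on that. Going to pH 8.5 stops the background but can cost you a real target.

Make 1.0% tryptone, 0.5% yeast extract and 100 mM HEPES–Tris, pH 8.0, adding neither KCl nor NaCl. Grow starters without added KCl at pH 7.0 to OD600 1.0, inoculate at 1%, and score after 24 hours at 37 °C.

First run empty vector, the sodium antiporter NhaD from Halomonas alkaliphila, and a known K⁺ carrier, RDD or UmpAB. All should grow at pH 7.0, and only the K⁺ carrier at 8.0. If they don't separate, try adjusting pH or KCl before testing your nine.

Keep the nongrowers in the freezer, since K⁺-only, low-affinity or weakly expressed antiporters might be missed. Assay the growers in everted vesicles with sodium-free KCl, and choose your two targets from those that show antiport.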